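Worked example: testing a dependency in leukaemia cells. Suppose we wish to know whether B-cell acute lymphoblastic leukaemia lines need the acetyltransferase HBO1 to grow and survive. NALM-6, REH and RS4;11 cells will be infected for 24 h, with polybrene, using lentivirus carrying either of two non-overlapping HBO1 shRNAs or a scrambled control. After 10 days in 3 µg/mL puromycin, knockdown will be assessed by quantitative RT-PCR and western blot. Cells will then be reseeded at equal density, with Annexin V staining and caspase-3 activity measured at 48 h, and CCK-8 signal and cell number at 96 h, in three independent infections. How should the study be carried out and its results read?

Carry out the study as planned, comparing each shRNA with the scrambled control in each line and treating the three infections as the replicates. If both shRNAs deplete HBO1, lower cell number and CCK-8 signal, and raise Annexin V staining and caspase-3 activity, conclude that the line needs HBO1 for normal growth and survival.

An shRNA can silence unintended genes, but non-overlapping hairpins have different seed sequences and largely different off-targets. Both would have to produce the same phenotype by accident, which is unlikely, especially across three lines. Concordant results therefore support an HBO1 effect, whereas an effect from only one hairpin, despite similar knockdown, should not be credited to HBO1.

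Reseeding at equal density removes differences in cell number accumulated during selection, and counting confirms that a lower CCK-8 signal reflects fewer cells. Reduced growth without increased apoptotic markers points mainly to slower proliferation. If neither changes despite good protein depletion, the selected cells tolerate that degree of HBO1 loss over the period tested.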